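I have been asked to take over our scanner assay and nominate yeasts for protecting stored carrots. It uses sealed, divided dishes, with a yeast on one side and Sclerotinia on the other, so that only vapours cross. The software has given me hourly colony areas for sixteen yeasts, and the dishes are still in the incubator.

These curves come from tracing the colony's outline, which stays put whether the hyphae are paused or dead. I will therefore move equal mycelial plugs from every dish onto fresh agar in clean air and calculate 100 × treated regrowth/fungus-only regrowth, excluding the plug. Zero suggests killing, while about 100 means recovery. I also need a second Sclerotinia strain, since killing may not carry across, and an inactive yeast, since any neighbour may slow growth. I will nominate on regrowth and inhibition together, then check on carrots which matters more.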